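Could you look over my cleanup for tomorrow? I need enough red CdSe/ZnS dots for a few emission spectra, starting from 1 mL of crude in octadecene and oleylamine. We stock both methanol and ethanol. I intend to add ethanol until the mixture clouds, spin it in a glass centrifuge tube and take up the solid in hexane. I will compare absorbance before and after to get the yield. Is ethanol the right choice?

Yes, ethanol suits this job. It agglomerates the dots and mixes with the oil and free ligands better than methanol does, so much of that material leaves in the supernatant.

The choice would need more thought if you wanted the dots to stay on silanized glass beads while solvent flowed past. Precipitation can't be taken as evidence of adhesion there, and you would load with methanol, which leaves a separate oil phase, then verify retention on a small column. You are collecting by centrifugation, however. Your agglomerates only have to sediment, and it doesn't matter whether they cling to glass.

Here is the plan:

1. Record the absorbance of a measured dilution of the crude.
2. Add ethanol until the cloudiness persists, then spin at your usual settings for that tube.
3. Decant the supernatant and redisperse the pellet in a known volume of hexane.
4. Multiply first-exciton absorbance by dilution factor and total volume for both samples, and divide the product value by the starting value.

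Go ahead with ethanol tomorrow.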